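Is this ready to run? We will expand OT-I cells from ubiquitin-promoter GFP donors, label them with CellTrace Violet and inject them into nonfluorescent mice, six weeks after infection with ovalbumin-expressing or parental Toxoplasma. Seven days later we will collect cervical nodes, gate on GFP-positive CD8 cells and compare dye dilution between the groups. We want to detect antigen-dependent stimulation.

Best answer: Relying on a fluorescent protein a week after transfer can be risky when its brightness is meant to report a stimulus. Nur77-GFP in expanded cells can look identical in these two infections despite a severalfold difference in dye dilution. The explanation is unknown, but the false negative requires a reporter whose level is being read as evidence of TCR signalling.

Your cells have no such reporter. The ubiquitin promoter keeps GFP on whether or not they meet antigen, so it simply identifies donors, including those that have lost their violet dye. Similar GFP in both groups is just what you want.

Go ahead as written. Set the fully diluted gate on unlabelled host CD8 cells, calculate the percentage of donors inside it, and subtract the parental mean from the ovalbumin mean. A reproducibly positive difference answers your question.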